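A measurement that cannot separate neighbours assigns one's contents to the other. Caveolae, small pits in cell membranes, often adjoin pits coated with clathrin. Even under super-resolution microscopy, a protein on the clathrin rim can appear caveolar, so microscopists label both structures and score the pits individually.

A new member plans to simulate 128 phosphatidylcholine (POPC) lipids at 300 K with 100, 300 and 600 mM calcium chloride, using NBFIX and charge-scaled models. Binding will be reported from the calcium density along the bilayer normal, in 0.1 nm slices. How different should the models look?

Slices, like blurred images, merge whatever lies close together, so bystanders raise the apparent association. Here lipid-coordinated calcium is the true resident, and hydrated calcium at the same depth is the protein next door. Expect profiles that may look much alike and wrongly suggest equal binding. NBFIX in fact binds far fewer ions on POPC, because it discourages direct contact. Thinner slices won't separate ions at one depth, so score each ion:

1. Select all phosphate and ester carbonyl oxygens. If you add phosphatidylserine, include its carboxylate oxygens, and don't assume that NBFIX still binds less.
2. Count each calcium ion within 0.325 nm of any selected oxygen once per frame.
3. Average, and divide by 128.
4. Plot against bulk concentration, calculated as 55.5 M times the ion-to-water ratio farthest from the membrane.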